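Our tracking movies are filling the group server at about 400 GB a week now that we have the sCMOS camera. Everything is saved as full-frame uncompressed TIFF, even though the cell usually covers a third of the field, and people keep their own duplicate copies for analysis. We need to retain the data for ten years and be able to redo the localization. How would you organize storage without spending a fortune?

Crop, compress losslessly and keep one shared master copy. You currently generate about 20 TB a year. Cropping could cut that by up to two thirds, and compression often roughly halves the remainder, leaving around 4 to 6 TB.

Set the camera region around the cell at acquisition, with a margin for background. Save as OME-TIFF with lossless deflate compression, checking first that your pipeline reads it and the pixel values are identical. Keep the crop coordinates, camera mode and per-pixel offset, gain and variance maps, because sCMOS localization needs those maps aligned to each movie.

Put raw data in a read-only folder organized by project and date. People should analyze from there and save only localizations, tracks, settings and code versions, with temporary copies on scratch space that is purged monthly.

Keep six to twelve months on the server, then move movies to two archives in separate locations. Ask about institutional tape first, as it is often cheapest. Otherwise, use a NAS with disk redundancy plus cold cloud storage, allowing for retrieval fees and new drives about every five years. Store checksums, keep a simple index and test a restore annually.

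For immediate relief, remove checksum-confirmed duplicates and batch-compress the existing movies.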